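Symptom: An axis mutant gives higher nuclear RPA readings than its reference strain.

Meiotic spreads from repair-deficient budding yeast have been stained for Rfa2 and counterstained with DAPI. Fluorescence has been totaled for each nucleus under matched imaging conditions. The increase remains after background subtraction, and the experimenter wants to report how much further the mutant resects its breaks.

Cause: Nuclear totals combine RPA on chromosomes with any large RPA clumps in DAPI-poor areas. Clumps need no resection and become commoner with less Red1. Low Red1 also truly lengthens resection, so a plausible increase may still be inflated.

Remedy: Inspect the overlays. If clumps are present, proceed as follows.

1. Stain matched rad50S strains, which break DNA without resecting it.
2. Select Zip1-positive nuclei before prophase exit, checking spindles.
3. Mask chromatin with its holes left open. Flag large, DAPI-poor RPA objects blind, using cutoffs from rad50S.
4. Record clump frequency in at least 100 nuclei per strain, plus the clumps' share of background-subtracted signal.
5. Keep every nucleus. Total its chromosomal signal outside clumps and subtract retained area times background per pixel.

Verification: Masking is an unvalidated precaution. Distrust it unless rad50S falls near baseline and differences tolerate altered cutoffs. Report resection from a hotspot Southern blot, using the lane fraction in bands above the parental fragment, less the time-zero fraction. Determine break levels independently.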